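If two things turn up together, is one inside the other? Host RNA that purifies with virus shells and survives an RNA-destroying enzyme looks like cargo. Yet RNA survives the same treatment in preparations from virus-free cells, possibly sheltered by cellular complexes. Any method that collects a container with its surroundings will exaggerate the contents.

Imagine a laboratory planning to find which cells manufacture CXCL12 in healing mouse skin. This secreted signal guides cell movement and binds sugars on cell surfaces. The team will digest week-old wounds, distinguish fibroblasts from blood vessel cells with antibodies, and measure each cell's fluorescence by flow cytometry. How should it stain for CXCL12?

Now the container is a cell, and the false cargo is protein picked up from its neighbors. Making cells permeable lets antibody in, but their outsides still stain, so recipients could be declared manufacturers. Some melanoma fibroblasts mislead in just this way, which is reason to check wounds.

Neither blocking secretion with brefeldin A nor running an irrelevant control antibody reveals captured protein. After about four hours of secretion block, the team should stain one portion cold and intact, and another after permeabilization, using identical antibody and settings. With backgrounds removed, the difference roughly measures what is inside. Because cells also swallow protein, each proposed manufacturer must show the CXCL12 messenger RNA as well.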